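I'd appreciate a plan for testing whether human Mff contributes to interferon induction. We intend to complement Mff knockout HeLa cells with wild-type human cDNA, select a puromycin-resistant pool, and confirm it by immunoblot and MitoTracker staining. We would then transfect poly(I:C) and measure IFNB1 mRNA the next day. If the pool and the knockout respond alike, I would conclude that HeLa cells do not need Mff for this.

A blot and a mitochondrial stain are the customary checks, but they can approve an add-back with no antiviral activity. In knockout mouse embryonic fibroblasts, there is a stable wild-type add-back that expresses Mff without restoring cytokines, because the AMPK site S146 is heavily phosphorylated. The phosphomimetic S146D even drives fission there without rescue.

That failure has not been demonstrated in HeLa add-backs. However, phosphorylation of endogenous Mff accompanies weak IFN-β induction in Mfn1/2-depleted HeLa cells, which adds a reason to check.

1. Make early induction your acceptance criterion. Transfect parental cells, empty-vector knockouts and the pool with 1 µg/mL low-molecular-weight poly(I:C), keeping unstimulated wells for each.
2. Harvest at 8 h. By the next day, a declining parental response could hide the difference.
3. Compare knockout with parent to establish whether there is a deficit. If there is, and the pool clearly recovers toward the parent, use the pool.
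4. If it does not, try transient wild-type Mff without selection, holding DNA at 1.25 µg per well with empty vector. This rescues the mouse cells. Repeat the 8 h assay to see whether it rescues yours.
5. Should you need a permanent line, change the serine corresponding to S146 of isoform 8 to alanine. The fibroblast recipe is 1.25 µg of plasmid per well of a six-well plate, 24 to 48 h of culture, then about 10 days in 2 µg/mL puromycin. Confirm that dose for HeLa and retest induction. In fibroblasts, this mutant restores cytokines but gives no clear fission and reduces suppression by oligomycin.
6. Blot any failed pool for phospho-Mff and total Mff, beside parental cells exposed for 2 h to 2 mM AICAR (high) or 20 µM compound C (low). Read this diagnostically, since no particular phosphorylation level defines failure.

Move your harvest to 8 h, and include parental cells and a transient add-back beside the pool in the first run.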